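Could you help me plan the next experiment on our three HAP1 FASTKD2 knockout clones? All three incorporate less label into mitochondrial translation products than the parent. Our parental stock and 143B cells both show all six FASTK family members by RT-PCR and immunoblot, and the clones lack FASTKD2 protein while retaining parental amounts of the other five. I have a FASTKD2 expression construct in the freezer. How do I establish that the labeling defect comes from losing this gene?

Go ahead with a standard rescue. Some wild-type HAP1 stocks lack FASTKD2, so deleting it removes nothing, and deleting a relative leaves two members missing. Laboratories differ on this, which is why anyone using HAP1 should test their own stock against an expressing line. Editing can also raise or lower a relative. Your measurements settle both points, because the parent has all six proteins and the clones have lost only the target.

1. Introduce the FASTKD2 construct or empty vector into each clone and the parent.
2. Confirm by immunoblot that the rescued clones make roughly the parental amount of FASTKD2.
3. Repeat the pulse labeling with cytosolic translation blocked, using at least three independently grown cultures per condition.
4. Normalize each product to total protein loaded, and express it relative to the parent carrying empty vector.

If labeling recovers with FASTKD2 and stays low with empty vector, attribute the defect to FASTKD2 loss. You can report these as ordinary single knockouts, with no need to change cell lines.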